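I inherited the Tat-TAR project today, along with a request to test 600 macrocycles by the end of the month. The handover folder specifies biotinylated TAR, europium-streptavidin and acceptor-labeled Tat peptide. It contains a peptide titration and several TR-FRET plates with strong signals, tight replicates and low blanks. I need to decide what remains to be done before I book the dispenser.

Nothing here tells me that an inhibitor could lower this signal. With streptavidin on either partner, much of it could be nonspecific. I'll check whether bulge deletion and arginine substitution each pull the 665/615 nm ratio toward blank, and whether unlabeled wild-type partners compete while mutants don't. My buffer may behave differently, so those wells will decide. If the assay fails, I won't just move the biotin. I'll switch to FLAG-Tat, europium anti-FLAG and short Cy5-TAR, repeat the controls, and accept less light for a signal I can displace.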